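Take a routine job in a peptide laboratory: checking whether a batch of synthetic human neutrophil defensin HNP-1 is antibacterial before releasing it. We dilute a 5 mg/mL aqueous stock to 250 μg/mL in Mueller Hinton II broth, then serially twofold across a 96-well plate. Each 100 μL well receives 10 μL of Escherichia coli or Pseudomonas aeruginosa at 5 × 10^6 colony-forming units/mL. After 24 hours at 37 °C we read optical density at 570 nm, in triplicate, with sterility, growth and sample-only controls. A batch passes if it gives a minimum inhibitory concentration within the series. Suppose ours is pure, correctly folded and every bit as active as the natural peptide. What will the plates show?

I start with the amounts. After inoculation, my top well holds about 227 μg/mL peptide and 5 × 10^5 bacteria per mL, which sounds generous for a defensin that kills at a few to tens of μg/mL. But that potency belongs to dilute, low-salt buffer.

What does the broth do besides feed bacteria? Mueller Hinton II contains substantial salt, plus roughly 0.5 mM each of calcium and magnesium. HNP-1 has a net charge of only about +3. Salt screens its attraction to the cell surface, while the divalent ions stabilise lipopolysaccharide and compete for its binding sites. Broth components may also bind peptide. I would need only about a tenfold loss of potency to run off the series, and I expect more, especially since survivors have 24 hours to regrow.

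The plate could adsorb some peptide too, but losing most of the 25 μg in the top well is unlikely.

So I expect growth at every concentration for both organisms, perhaps slightly reduced at the top, with normal controls. The MIC will read above the series, and a good batch will fail. I would instead expose cells for about two hours in 10 mM phosphate, pH 7.4, with 1% tryptic soy broth, then count survivors against a reference HNP-1 batch.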